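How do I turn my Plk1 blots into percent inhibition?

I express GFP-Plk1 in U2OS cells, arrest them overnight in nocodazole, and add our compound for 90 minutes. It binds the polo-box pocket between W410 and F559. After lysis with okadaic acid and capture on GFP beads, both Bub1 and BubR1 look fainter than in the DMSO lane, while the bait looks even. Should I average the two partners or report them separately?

Each of those bands is the product of two events: Cdk1 phosphorylates a docking site, and the polo-box domain binds it. Your compound could affect both, because Plk1 helps activate Cdk1. That feedback is the likely, though unproven, reason such partners can drop by a third to more than half with no competition at all. Nocodazole and okadaic acid do not reliably prevent it. Averaged or separate, your two numbers could exaggerate the block.

The main fix is to switch to PBIP1/CENP-U, whose docking site Plk1 makes itself, and to add a bait your compound cannot inhibit.

1. Build GFP-Plk1 F559D, which suits your pocket at a slightly less than twofold cost in peptide affinity. Verify in vitro that it binds phosphopeptide and resists your particular compound. A binding-dead mutant won't do, since it has no partners to lose.
2. Treat wild-type and F559D lines with DMSO or compound, save inputs, and pull down.
3. Use a gel that separates the PBIP1 forms and an antibody that sees the phosphorylated ones. Quantify the slow species, since that is what co-precipitates.
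4. Compute R = background-subtracted phospho-PBIP1/precipitated bait, then F = R(compound)/R(DMSO). Report 1 − F as apparent inhibition.
5. Measure the upper and lower input bands separately. If the upper one weakens, treat more briefly or use less compound. F559D can keep priming PBIP1 itself, so it cannot vouch for priming in your wild-type line.
6. Expect F to stay around 1 on F559D. If it falls despite full resistance, that loss is indirect or off-target. You can estimate direct inhibition as 1 − F(wild type)/F(F559D), but this untested correction assumes equal, multiplicative indirect effects in both lines.

None of this covers phosphorylation-independent partners such as β-catenin. The evidence is narrow and other groups' results vary, so reprobe your F559D samples for Bub1 and BubR1 to learn what happens in U2OS.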